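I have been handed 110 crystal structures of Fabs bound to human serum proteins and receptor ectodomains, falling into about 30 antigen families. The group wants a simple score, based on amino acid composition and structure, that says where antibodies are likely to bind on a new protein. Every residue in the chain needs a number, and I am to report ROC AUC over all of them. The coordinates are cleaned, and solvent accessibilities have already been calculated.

My first decision matters most: what do I compare epitopes against? Using only exposed residues seems fair, but my AUC includes the core. Much of a propensity table's power comes from the compositional difference between surface and core, and epitopes differ only weakly from other surface. Filtering would discard that signal, and adding exposure afterwards would not fully recover it. The buried residues stay in.

I will split folds by homology and do all fitting within the training folds.

1. I label residues within 4 Å of the antibody as epitope and everything else as background, with no accessibility filter or matching. After down-weighting redundant sequences and adding pseudocounts, I compute L(a) = log[p_epitope(a)/p_background(a)] for each amino acid.

2. Around each residue, I sum L over all residues within Cα distance k, weighting one at distance d by 1 − 0.8d/k. I search k from 4 to 28 Å, expecting something near 22 Å. I can skip sequence smoothing.

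3. I tune α in (1 − α) × sum + α × exposure, starting with the negated neighbour count in the half-sphere facing the side chain. I choose the exposure measure by combined performance and expect only about 0.01 extra AUC.

4. I calculate all geometry on the biological assembly without the Fab. When evaluating a complex, I remove that antigen's other known epitopes from the negatives.

5. I compare the sum, exposure and their combination on identical folds, calculating AUC per antigen, averaging within families and pairing by family. A filtered table gets adopted only if it wins here.

6. I inspect confident false positives for missing subunits, glycans or membrane.

My report should say that the AUC partly reflects recognising surfaces, so that nobody reads the table as pure antibody preference.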